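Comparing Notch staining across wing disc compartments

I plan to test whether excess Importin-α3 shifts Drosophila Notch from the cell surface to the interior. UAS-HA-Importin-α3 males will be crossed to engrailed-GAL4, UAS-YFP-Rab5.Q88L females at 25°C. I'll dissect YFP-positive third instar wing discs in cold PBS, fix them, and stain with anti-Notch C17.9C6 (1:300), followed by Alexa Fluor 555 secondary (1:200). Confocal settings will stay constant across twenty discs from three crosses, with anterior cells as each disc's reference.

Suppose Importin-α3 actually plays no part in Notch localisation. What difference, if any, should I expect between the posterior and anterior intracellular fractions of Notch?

Expect a higher intracellular Notch fraction in the posterior compartment, even if Importin-α3 does nothing. Engrailed-GAL4 also drives Rab5.Q88L there, and this constitutively active Rab5 produces enlarged early endosomes that accumulate internalised Notch. C17.9C6 should reveal bright puncta associated with YFP-positive vesicles. Anterior cells express neither transgene and will retain mostly apical Notch.

GAL4 or the burden of extra protein is unlikely to contribute much, since engrailed-GAL4 with a neutral transgene at 25°C generally leaves Notch distribution normal. Rab5.Q88L directly alters the trafficking you are measuring.

Compare posterior-to-anterior ratios against discs expressing Rab5.Q88L with UAS-lacZ in place of Importin-α3, or test Importin-α3 without Rab5.Q88L.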